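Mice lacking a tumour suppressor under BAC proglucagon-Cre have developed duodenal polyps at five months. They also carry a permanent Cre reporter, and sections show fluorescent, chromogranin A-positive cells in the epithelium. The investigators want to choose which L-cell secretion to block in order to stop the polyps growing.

Choosing a secretion presumes that L cells are responsible. However, deletion persists in every descendant of a recombined cell, and here that includes hormone-negative villus mesenchyme emerging postnatally. Thus, labelled cells = labelled epithelium + labelled stroma, and either term might cause polyps. Chromogranin A, HuC/D and CD45 cannot identify that mesenchyme. It follows that one must stain GLP-1, vimentin and α-smooth muscle actin, score the lamina propria in its own right, and divide labelled stromal cells by all labelled cells. Labelling only suggests causation, so reproduce the polyps with an epithelium-restricted driver before choosing a blocker.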